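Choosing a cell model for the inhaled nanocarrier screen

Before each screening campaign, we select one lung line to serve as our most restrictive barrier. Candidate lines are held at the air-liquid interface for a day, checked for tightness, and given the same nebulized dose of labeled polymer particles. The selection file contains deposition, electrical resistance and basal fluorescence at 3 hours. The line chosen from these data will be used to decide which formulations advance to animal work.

Do not select the line with the lowest 3-hour signal until you know how deep its surface liquid is. Lines can differ severalfold, and a deep layer both dilutes the carriers and puts them farther from the cells. The apparently strongest barrier may just be the wettest culture.

1. Seed about ten additional inserts per candidate. Keep them out of resistance testing, which wets the surface. Standardize and log medium removal so that all layers have equal time to form. On 3 µm pores, gently scrape off cells growing underneath, since they add a barrier.

2. At dosing time, measure the liquid on these spares by micropipette, without rinsing. Record the mean and standard deviation of depth (µm), which is 10 × volume (µL) / area (cm²). Pipetting is unreliable under about 10 µm, so image those layers confocally or enter an upper bound. Never borrow depths, because culture conditions may affect them.

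3. Measure and add the depth delivered by the nebulizer. Tabulate starting concentration (µg/mL) as 10 × dose (ng/cm²) / total depth (µm) to reveal unequal exposures.

4. Run a dose series and use a quantifiable dose within the range where every line's translocated fraction is constant. Crowding in thin layers may cause agglomeration.

5. Wash the undersides and change plates immediately after dosing to remove stray aerosol.

6. At 3 and 24 hours, read basal medium, cells and two pooled apical rinses separately. This distinguishes carriers still in the liquid from those held by cells. Check the sum against empty wells, where recovering roughly three quarters is realistic.

7. If a deep-layered candidate retains carriers apically and later catches up, repeat at matched or deliberately varied depths and recheck tightness. Depth is a plausible but unconfirmed cause of such delays, and no validated adjustment can replace this test.

Select a line as most restrictive only if its ranking survives these checks.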